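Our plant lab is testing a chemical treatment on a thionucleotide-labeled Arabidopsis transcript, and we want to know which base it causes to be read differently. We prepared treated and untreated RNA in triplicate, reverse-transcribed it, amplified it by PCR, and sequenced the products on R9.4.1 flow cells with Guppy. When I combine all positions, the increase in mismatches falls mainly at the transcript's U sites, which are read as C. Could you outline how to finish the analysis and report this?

You can continue with the combined counts. A rise at U is ambiguous when modified RNA itself passes through an R9.4.1 pore, because Guppy can make extra U errors even when the modification is on C. Your molecules were PCR products made from ordinary DNA nucleotides. No RNA modification reached the pore, so a reproducible treatment-dependent excess reflects changes copied into the cDNA.

Orient all alignments to the transcript, exclude the primer regions, and apply the same quality filter throughout. For each replicate, calculate all twelve substitution rates, dividing each substitution count by the total base calls at the corresponding reference base. Subtract the mean untreated rate from the mean treated rate to account for background from copying and sequencing. Plot these differences with uncertainty from the triplicates, since nanopore background can hide small effects.

If the U-to-C excess, which appears as T-to-C in the DNA, stands clear of that uncertainty and the other substitutions, report that the treatment chiefly causes uridine positions to be read as cytidine.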